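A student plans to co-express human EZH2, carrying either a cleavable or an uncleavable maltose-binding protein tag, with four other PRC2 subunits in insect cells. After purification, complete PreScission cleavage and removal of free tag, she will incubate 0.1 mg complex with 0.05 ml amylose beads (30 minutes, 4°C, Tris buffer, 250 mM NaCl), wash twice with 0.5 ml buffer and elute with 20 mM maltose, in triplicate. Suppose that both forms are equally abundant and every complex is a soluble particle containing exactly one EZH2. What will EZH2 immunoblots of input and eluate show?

Complete cleavage leaves two populations: complexes containing MBP-EZH2 and complexes containing untagged EZH2, which is roughly 40 kDa smaller. Amylose captures the first. Because each particle contains exactly one EZH2, no untagged copy can be carried along by a tagged partner.

Untagged complex could still reach the eluate by sticking to the beads or remaining in trapped liquid. To mimic association, however, it would have to be recovered in amounts approaching the tagged form. Two washes of ten bead volumes should dilute trapped liquid roughly a hundredfold or more. The complexes are soluble, 250 mM NaCl discourages weak adsorption, and maltose releases MBP specifically, tending to leave adsorbed protein behind. Background should therefore be minor, as a sample containing only cleaved complex could confirm.

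The input will show two EZH2 bands of about equal intensity, at roughly 130–140 kDa for the fusion and 90–100 kDa for the cleaved protein. The eluate will show essentially only the upper MBP-EZH2 band, with at most a faint trace of the lower one on long exposure. Untagged EZH2 will remain in the flow-through and washes.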